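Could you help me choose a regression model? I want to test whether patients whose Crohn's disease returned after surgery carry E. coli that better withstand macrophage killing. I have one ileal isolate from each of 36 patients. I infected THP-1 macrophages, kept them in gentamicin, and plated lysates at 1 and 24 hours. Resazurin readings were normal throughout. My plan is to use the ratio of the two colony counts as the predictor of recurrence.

First measure how many bacteria leave the macrophages alive. Gentamicin kills those, so your predictor scores escape as clearance, even with normal resazurin readings. Repeat the infections, wash twice at 22 hours, and add antibiotic-free medium. At 24 hours, plate the whole supernatant (S) and the lysate (L).

For every isolate, also plate macrophage-free supernatant at intervals, since optical density can miss early divisions. Shorten the window if counts rise within it.

Examine S/(S+L) beside your ratio before fitting anything. Isolates with low ratios and high release cannot be coded as easily killed.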